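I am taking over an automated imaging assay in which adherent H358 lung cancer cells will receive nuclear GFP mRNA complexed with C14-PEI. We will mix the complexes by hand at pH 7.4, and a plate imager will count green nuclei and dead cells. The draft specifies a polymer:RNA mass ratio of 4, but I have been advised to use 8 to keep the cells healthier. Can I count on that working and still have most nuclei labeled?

Yes. Ratio 8 is established for this polymer in adherent lung cancer lines, giving roughly 300 nm particles, viability above 80% and expression in nearly every cell. Left at 4, I'd get micron-sized aggregates and brighter but less viable cells, despite good binding and charge. Acidic mixing would cost more expression. I'll incubate 4 µg polymer with 500 ng mRNA in 100 µL of 10 mM HEPES, pH 7.4, for 1 hour at room temperature, check size and survival, and set the exposure for a signal at least about eightfold dimmer.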